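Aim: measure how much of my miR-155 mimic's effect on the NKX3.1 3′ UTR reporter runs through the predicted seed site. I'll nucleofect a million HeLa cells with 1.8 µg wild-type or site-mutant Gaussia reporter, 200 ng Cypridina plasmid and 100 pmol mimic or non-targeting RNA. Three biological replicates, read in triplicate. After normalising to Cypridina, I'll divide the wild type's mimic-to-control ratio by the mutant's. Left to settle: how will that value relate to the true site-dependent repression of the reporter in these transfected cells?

Dividing Gaussia by Cypridina corrects for differences in delivery and cell number. Each mimic-to-control ratio then removes that construct's baseline expression, including any baseline change caused by the mutation. The wild-type ratio contains the site's effect plus everything else the mimic does, whereas the mutant ratio contains only the latter, given a mutation that disables the seed match.

Could the mimic skew the result by altering Cypridina expression, secretion or cell growth? Both reporters receive the same mimic dose and the same normaliser, so those effects multiply both ratios alike and cancel. Repression through other sequences shared by the two constructs cancels to a good approximation too.

For example, ratios of 0.48 for wild type and 0.80 for mutant give 0.60, meaning 40% repression through the site. I'll average the triplicate readings and calculate uncertainty from the three biological replicates on a log scale.

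The value should directly estimate the fraction of reporter output remaining after site-dependent repression in these cells, and one minus that value is the repression itself.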